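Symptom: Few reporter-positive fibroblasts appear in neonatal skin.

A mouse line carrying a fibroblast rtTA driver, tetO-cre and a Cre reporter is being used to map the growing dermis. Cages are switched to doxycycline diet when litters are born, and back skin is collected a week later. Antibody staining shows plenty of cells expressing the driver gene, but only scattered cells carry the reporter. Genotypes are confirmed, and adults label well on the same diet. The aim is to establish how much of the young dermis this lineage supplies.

The adults eat the diet themselves, whereas the newborns only nurse. Milk probably passes on too little doxycycline, so scattered labeling need not mean a minor lineage. An injection given to the dam would have to travel the same way.

To test this, pilot direct dosing. Withhold doxycycline during gestation, then weigh the pups at P0 and give each a single intraperitoneal dose of 100 mg/kg. A 1.6 g pup takes 16 µL of a 10 mg/mL solution in sterile saline. Use a needle no thicker than 30 gauge, and look for fluid escaping. Maintain the dam on 625 mg/kg doxycycline diet from that day until harvest.

Include a diet-only litter and undosed animals of matching genotype. In each group, count the proportion of driver-positive cells that carry the reporter. The comparison matters because support for this regimen is qualitative and comes from lung, and maternal dosing may suffice in other tissues. If injected pups also label poorly, review the injections before trying repeated doses.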